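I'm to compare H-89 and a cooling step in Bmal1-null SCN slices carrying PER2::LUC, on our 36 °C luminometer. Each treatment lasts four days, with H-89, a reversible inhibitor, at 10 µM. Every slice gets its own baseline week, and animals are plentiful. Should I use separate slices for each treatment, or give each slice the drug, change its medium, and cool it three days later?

Variation between slices is the obvious objection to separate groups, but each has its own baseline and I can afford more animals.

What bothers me is that reuse assumes a rhythm sustained by coupling will resume once a long suppression ends. Such a network can stay quiet after the inhibitor is removed, for reasons nobody knows. Here I would probably be cooling arrhythmic slices, and blaming the temperature for their silence.

So I'll use separate groups. After days in H-89, Bmal1-null slices usually restart only after a second washout, although wild type recovers immediately. The evidence is thin, and reversibility is no guarantee. To follow recovery in the drug group, I'll move each insert into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin and record for three to seven days. Then I'll repeat the transfer and record for at least another week, giving vehicle slices the same changes.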